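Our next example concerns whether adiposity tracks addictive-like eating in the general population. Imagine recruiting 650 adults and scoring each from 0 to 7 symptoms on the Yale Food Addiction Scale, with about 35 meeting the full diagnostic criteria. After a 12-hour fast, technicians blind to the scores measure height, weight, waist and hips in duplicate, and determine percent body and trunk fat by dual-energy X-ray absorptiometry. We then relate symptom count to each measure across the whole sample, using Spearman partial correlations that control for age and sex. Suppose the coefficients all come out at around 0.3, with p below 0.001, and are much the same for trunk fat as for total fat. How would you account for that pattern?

We would naturally read this as a modest, graded association: people with more symptoms tend to carry more fat. A coefficient of 0.3 corresponds to roughly 9% of the variation in ranks, and the measures agree because they largely reflect the same underlying fatness.

Could the 35 diagnosed participants be producing the whole trend? Ranking limits the pull of extreme values, and even if this 5% of the sample occupied the very top ranks on both variables, with no relationship among the rest, we would expect a coefficient of only about 0.15. The relationship must therefore extend to people below the diagnostic threshold. We have also controlled for age and sex, and the X-ray measurements confirm that the extra weight includes fat.

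The straightforward reading holds. Addictive-like eating tracks overall adiposity, with no sign of a particular link to trunk fat, which is itself a large part of the total. Our single visit leaves open which came first, but we can be confident that the two rise together.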